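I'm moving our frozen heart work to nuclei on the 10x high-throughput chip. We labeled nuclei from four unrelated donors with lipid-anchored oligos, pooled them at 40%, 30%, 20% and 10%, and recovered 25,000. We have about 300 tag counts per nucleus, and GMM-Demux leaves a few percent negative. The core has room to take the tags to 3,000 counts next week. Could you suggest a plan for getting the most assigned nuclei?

Hold off on the extra reads. You already exceed the roughly 100 counts at which most callers work well. Beyond an optimum, GMM-Demux and HTODemux can turn increasing numbers of singlets into called doublets, so you might rescue a few negatives and still finish with fewer nuclei. Changing the chip alters the true doublet rate but offers no protection from this.

Start by running CellBouncer's demux_tags or deMULTIplex2 on your present counts. Both tolerate a wide range of depths, and this is the most useful change you can make.

Next, establish how many doublets there should be. Your chip produces about 0.4% per 1,000 recovered, so D is approximately 10%. The fraction visible to tags is D × (1 − Σp²), where p is each donor's share. Your squared shares sum to 0.30, giving 7%. Clumped nuclei could add to that.

Then subsample the tag reads to 0.1%, 2%, 10%, 25% and 50%, using three seeds each. Keep the barcodes fixed, and run GMM-Demux and the new caller on every subset and the full data. A doublet curve that rises through 7% and keeps going points to overcalling. The evidence for this behavior is slim, so your own curves must tell you where it begins.

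Because your donors are unrelated, also build a consensus from several genotype demultiplexers and calculate each tag caller's precision and recall. Look especially for newly called doublets containing only one donor.

If GMM-Demux overcalls, replace it before revising your preparation. If you must keep it, thin the counts or tighten its threshold and validate again. Check any replacement for missing doublets and surplus unassigned nuclei. Default hashedDrops can discard many singlets, while hashSolo or a lowered hashedDrops threshold can admit doublets.

Buy more reads only if the tags prove noisy and validated assignments are still improving at full depth. Afterward, redo these checks.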